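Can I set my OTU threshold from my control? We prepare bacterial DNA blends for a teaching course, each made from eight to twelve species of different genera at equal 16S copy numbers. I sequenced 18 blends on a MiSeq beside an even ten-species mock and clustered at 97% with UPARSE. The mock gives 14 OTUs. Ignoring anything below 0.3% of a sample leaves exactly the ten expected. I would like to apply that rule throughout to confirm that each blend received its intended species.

Yes, go ahead with that threshold.

Tuning a cutoff on an even mock causes trouble when the other samples are natural communities, such as soil or stool. Every true member of the mock is abundant and survives a harsh filter, whereas many real members of a natural community are rare and get discarded along with the errors.

Your blends, however, contain eight to twelve species in equal proportions. Each should contribute roughly a tenth of the reads, so even several-fold amplification bias would leave it well above 0.3%. There are no rare members to protect, and your mock is a good model of your samples. Four surplus OTUs are also no reason to change pipeline.

Divide each OTU's count by its sample's total, set values below 0.003 to zero, and match the remaining sequences against that blend's recipe. Check identities as well as numbers, since a blend with one species swapped for another would still have the right count. Report the threshold with your results.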